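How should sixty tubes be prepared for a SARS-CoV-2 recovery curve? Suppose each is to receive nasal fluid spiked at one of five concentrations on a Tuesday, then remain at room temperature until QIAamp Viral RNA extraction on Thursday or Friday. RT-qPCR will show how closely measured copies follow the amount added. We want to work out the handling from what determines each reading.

Put 1 mL of 0.4 mg/mL proteinase K in water into each tube first. Measured copies are proportional to input multiplied by storage survival and extraction yield. For spiked nasal fluid in this liquid, survival stays near one for three days at room temperature, so consistent extraction makes readings track input. Digesting without uncapping requires enzyme already inside, which is practical because it stays active in water for over two weeks. Therefore, by Friday, heat the closed tubes under containment at 37°C and then 75°C, for 30 minutes each, and extract them as infectious material.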